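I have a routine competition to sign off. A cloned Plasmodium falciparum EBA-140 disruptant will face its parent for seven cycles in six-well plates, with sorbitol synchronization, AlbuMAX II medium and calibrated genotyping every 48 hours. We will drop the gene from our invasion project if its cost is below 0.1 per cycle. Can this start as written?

A keep-or-drop threshold is being applied to a number from one environment. That treats the cost as a constant of the gene, when the same mutation can fall on either side of a cutoff depending on how the cells are grown.

For EBA-140, AlbuMAX may well put us under 0.1, while human serum can give something nearer 0.6. Those sizes are provisional and the gap has no known explanation, but we risk discarding just the sort of gene we want.

I won't sign until the plan allows for the supplement changing the cost. We need concurrent plates with 0.5% AlbuMAX II and with 10% compatible, non-immune serum, matched for base medium, erythrocytes and handling. Both lines must spend two cycles apart in each medium before the 1:1 mix. We'll calculate the costs separately, and keep the gene if either clears the threshold.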